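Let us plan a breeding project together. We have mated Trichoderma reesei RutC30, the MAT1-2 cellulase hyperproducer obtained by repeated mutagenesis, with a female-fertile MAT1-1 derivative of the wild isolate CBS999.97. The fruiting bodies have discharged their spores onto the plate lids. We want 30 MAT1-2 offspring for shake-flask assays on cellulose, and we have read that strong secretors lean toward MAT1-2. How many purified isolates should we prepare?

Many of you will say sixty, but expect only about a quarter of this cross's viable offspring to be MAT1-2. Sixty would give you around fifteen. RutC30 has rearranged chromosomes, and the resulting spore death is a plausible, though unproven, explanation. However fairly you pick, you pick survivors. And the strong secretors? They lean toward MAT1-2 only relative to that low baseline. So measure the frequency among unselected progeny of your actual parents, and divide your target by it. Thirty divided by a quarter is 120 isolates, before allowing for bad luck.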